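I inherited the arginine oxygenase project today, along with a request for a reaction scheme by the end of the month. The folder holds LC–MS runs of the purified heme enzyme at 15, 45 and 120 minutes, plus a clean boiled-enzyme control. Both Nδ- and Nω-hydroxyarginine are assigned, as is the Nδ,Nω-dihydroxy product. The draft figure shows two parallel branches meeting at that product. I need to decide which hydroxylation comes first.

Both branches assume that anything with one hydroxyl is on its way to having two. But dihydroxyarginine can slip back to monohydroxyarginine without help, so one branch could be decay drawn backward. The boiled control doesn't reassure me, because it never made anything that could decay.

What I really need is the same protein-free sample measured fresh and old. I'll rerun the assay, spike in an internal standard and inject at a fixed, short interval after quenching. Then the vials stay at room temperature for repeat injections at six hours, a day and a week. I need fragments validated on standards, or coelution will hide which isomer changes.

If Nω climbs while dihydroxy drops, it has a nonenzymatic source. Would that be enough to explain the fresh signal? I'll fit calibrated dihydroxy concentrations to D₀exp(−kt), take f as Nω gained over dihydroxy lost, and compare that signal with f·k·∫D dt across incubation and handling.

The precedent is slim, and aging can't exclude some direct Nω hydroxylation. I'll also feed each isomer and look for an early lag before redrawing anything.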